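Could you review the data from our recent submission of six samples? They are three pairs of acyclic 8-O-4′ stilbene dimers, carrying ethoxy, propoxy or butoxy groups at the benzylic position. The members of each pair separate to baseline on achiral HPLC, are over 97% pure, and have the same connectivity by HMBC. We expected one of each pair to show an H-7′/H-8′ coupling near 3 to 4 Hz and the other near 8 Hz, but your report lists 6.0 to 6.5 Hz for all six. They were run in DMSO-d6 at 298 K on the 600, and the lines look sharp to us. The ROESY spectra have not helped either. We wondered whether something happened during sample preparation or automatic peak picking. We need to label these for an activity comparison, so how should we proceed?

In DMSO-d6, both isomers of these dimers give couplings near 6 to 6.5 Hz, so I would assign them from carbon shifts. I'm going by the values you quote, without having reexamined the raw data. The expected 3 to 4 and 8 Hz come mainly from neolignans in chloroform, where hydrogen bonding from a benzylic OH, which yours lack, favors particular rotamers. Rapid rotation about C-7′/C-8′ probably explains your couplings, sharp lines and unhelpful ROESY.

Preparation or peak picking is much less likely. Measure the H-7′ splitting by hand and overlay each pair's proton and carbon spectra. If the spectra are identical, inject a diluted aliquot from each tube on your HPLC to check for duplicate sampling.

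Locate C-7′ and C-8′ by HSQC and HMBC, resolving a few tenths of a ppm. Provisionally assign threo to the isomer with both carbons further downfield, typically by 0.5 to 1 ppm. Compare only within each pair under identical conditions, since substituent and solvent effects can outweigh that gap.

As a check, rerun 1 to 2 mg of each ethoxy isomer in acetone-d6 at matched concentration and 298 K, preferably fresh solid because residual DMSO is hard to remove. Threo has the larger coupling there for the corresponding alcohols, though ethers may not separate. You can also try chloroform-d passed through basic alumina, since acid can epimerize benzylic ethers, adding minimal acetone-d6 if solubility is poor. If the couplings separate, check that the larger belongs to the isomer with the downfield carbons, then run the other four and compare with securely assigned benzylic ethers in that solvent.

If they stay similar or contradict the shifts, keep the labels tentative and measure two- and three-bond carbon-proton couplings by HECADE or IPAP-HSQMBC, cooling in acetone-d6 to favor one rotamer. Support that with DP4+ or CP3 shift calculations, the latter being designed for assigning pairs. The definitive fallback is a crystal structure of one compound or a derivative. Consistent shift differences can then carry the assignment across the series more safely than elution order.

Meanwhile, go ahead with the activity comparison, labeling each by alkoxy group and as the earlier or later isomer under your HPLC conditions, with the provisional erythro or threo alongside.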